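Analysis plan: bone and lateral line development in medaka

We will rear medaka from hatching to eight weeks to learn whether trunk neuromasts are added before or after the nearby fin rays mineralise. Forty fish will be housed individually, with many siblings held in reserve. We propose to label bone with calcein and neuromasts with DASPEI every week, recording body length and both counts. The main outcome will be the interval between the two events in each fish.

This outcome depends on neuromasts being equally detectable every week. In developing threespine sticklebacks, calcein can be repeated, but repeated DASPEI staining makes labelling unreliable. That evidence is anecdotal, laboratories get differing results, and it is not established for medaka. If it applies here, a missed neuromast would be dated too late. Because we need individual histories, a pilot will come first.

1. We will stain a pilot group with DASPEI weekly for the full eight weeks, starting from the stickleback recipe of 0.025% in zebrafish embryo medium for 15 minutes.
2. At each session, we will compare neuromast counts and brightness with those of stage-matched siblings receiving their first DASPEI. Handling, anaesthesia and imaging will be identical.
3. If both groups label well and match throughout, we will keep the original design. If both decline, we will investigate stage, handling and the dye before proceeding.
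4. If only the restained group declines, we will follow bone in an individually housed cohort given only 0.2% calcein in embryo medium for 10 minutes weekly. Separate fish spanning the size range will receive calcein, then DASPEI one to two days later, and no further staining.
5. Under that fallback, we will confirm that earlier rays stay identifiable in the calcein cohort and that both structures are distinct at every size in the double-stained fish. We will report the body lengths at which each structure appears, since individual intervals will be unavailable.

Is the fallback certain to work? No. It is workable in sticklebacks, where it has not been shown to beat other designs, and we must confirm it in medaka. It also uses more fish.

We will therefore analyse individual intervals only if the pilot groups label well and agree, and switch to the size series if the restained fish alone decline.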